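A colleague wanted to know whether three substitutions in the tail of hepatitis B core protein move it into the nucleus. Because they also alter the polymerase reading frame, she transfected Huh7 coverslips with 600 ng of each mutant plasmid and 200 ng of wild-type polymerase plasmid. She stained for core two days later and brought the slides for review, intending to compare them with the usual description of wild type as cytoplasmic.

Her 1:3 mix could conceal a shift, because supplied polymerase tends to keep core cytoplasmic. She should repeat with polymerase below one-fifth of the core plasmid mass: under 120 ng here, with 75 ng a sensible start. That limit is approximate, so any apparently cytoplasmic mutant also needs a coverslip with empty vector replacing polymerase. Nor can she assume that wild type is cytoplasmic, since it can be nuclear early or when weakly expressed. She should measure it with identical dosing, timing and antibody, and verify similar core levels by Western blot.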